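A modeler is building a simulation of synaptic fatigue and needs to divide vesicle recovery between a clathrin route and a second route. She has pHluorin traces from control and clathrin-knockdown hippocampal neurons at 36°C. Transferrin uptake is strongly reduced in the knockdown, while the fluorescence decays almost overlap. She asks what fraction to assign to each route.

Let c be the fraction of clathrin remaining. Transferrin uptake follows some function T(c), and retrieval follows R(c) = A + B(c), where A is clathrin-independent and B(0) = 0. The simulation needs A, but the knockdown measures A + B(c).

Equating these assumes that low T implies negligible B. Each process has its own requirement, however. Near c = 1/4, T is already low while R stays almost normal. Near c = 1/8, R collapses, even in warm neurons. Overlapping decays are therefore compatible with a very small A.

To constrain A, lower c to about 0.1 or less, sampling daily from about 0.3. Estimate it as:

c = (transfected staining − background)/(untransfected neighbor staining − background).

Obtain R from the initial decay slope of (F − baseline)/(peak − baseline), then plot R and T against c. Validate any block by rescue and surface acid quenching. Provided depletion has no indirect effects, the lowest R is only an upper bound on A.

Laboratories disagree on this dependence, so check the curve in these neurons before fixing the parameter.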